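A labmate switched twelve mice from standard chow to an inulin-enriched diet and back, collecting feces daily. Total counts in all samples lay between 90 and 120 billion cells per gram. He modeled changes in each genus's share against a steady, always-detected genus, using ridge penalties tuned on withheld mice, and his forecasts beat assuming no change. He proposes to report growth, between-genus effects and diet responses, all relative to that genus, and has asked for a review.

His analysis can go ahead. Growth rates from a log-ratio Lotka-Volterra fit become suspect when total load fluctuates widely, with the warning coming when totals divided by their mean have a variance near or above 1. In that situation growth can stop agreeing with an absolute fit, although interactions largely persist and perturbation effects persist best.

His totals stay between 90 and 120 billion. Their standard deviation can be at most about 15 billion, and their mean is at least 90 billion, so the scaled variance is no more than about (15/90)², or 0.03. Treating load as constant is a sound approximation, and he can expect reasonable agreement for all three kinds of coefficient.

He should keep his regression of Δlog(pᵢ/p_D)/Δt on the preceding proportions and diet, where D is his reference genus. He can report the intercepts as relative growth, the proportion slopes as relative interactions, and the diet slopes as relative responses. The methods should name D and give the range of totals.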